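Dear colleague,

Golgi-Cox staining is meant to reveal the shapes of neurons by soaking brain in metal salts for weeks. Unfixed, previously frozen human tissue digests itself at the usual warm temperatures, probably before the stain gets in, and few neurons appear. Staining in ice water saves many more.

Counting platelets takes far less time, but even a few hours on a mixer makes them clump in citrated blood, lowering the count. With EDTA as the anticoagulant, it hardly changes. Both specimens alter while they wait, at a pace set by how they are kept.

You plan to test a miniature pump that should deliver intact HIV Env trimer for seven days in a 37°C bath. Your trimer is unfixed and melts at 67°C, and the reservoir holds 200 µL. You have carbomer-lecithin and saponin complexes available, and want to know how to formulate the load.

Your last drop will have waited a week in warm adjuvant, with all that time to lose its starting form. The reservoir is your staining jar, and failing output could be blamed on a perfectly good pump. You can't use ice, so you must change the mixture or protect the protein.

Carbomer-lecithin can wipe out binding to thermostable, unfixed trimers within three days, taking the apex and CD4-binding site together by an unknown mechanism. Saponin leaves about half after a week. If half is enough, choose saponin. Otherwise, cross-link 0.5 mg/mL trimer with 5 mM glutaraldehyde for five minutes at room temperature, and quench with 50 mM glycine, pH 7.5. Remove open forms, repurify, check that apex binding survives, and follow fixed and unfixed protein for a week before loading the pump.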